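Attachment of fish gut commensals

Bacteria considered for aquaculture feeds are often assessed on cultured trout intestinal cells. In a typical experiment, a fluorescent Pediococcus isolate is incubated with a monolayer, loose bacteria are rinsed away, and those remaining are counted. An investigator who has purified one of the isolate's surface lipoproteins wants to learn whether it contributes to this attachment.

A useful competitor must occupy host sites without capturing bacteria. The complete lipoprotein may do both, building bridges that increase attachment when a decrease was expected. Prepare a shortened version, first removing the N-terminal region, and use flow cytometry to establish that it binds trout cells but gives only background signal on pediococci. Test short, complete and unrelated proteins in parallel, starting at 0.1–10 µg/ml for one hour with the bacteria. Relative to the unrelated protein, reduced attachment with the short form and increased attachment with the complete form support bridging and an adhesive role.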